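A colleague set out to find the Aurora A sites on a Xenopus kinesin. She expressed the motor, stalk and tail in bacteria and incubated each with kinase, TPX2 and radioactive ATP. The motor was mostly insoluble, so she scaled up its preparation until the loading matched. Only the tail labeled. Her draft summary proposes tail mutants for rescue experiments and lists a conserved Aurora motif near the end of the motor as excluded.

A fragment made in bacteria can show no labeling even when a shorter stretch within it is phosphorylated efficiently. Misfolding is the suspected reason, and matching the loading does not correct it. The frequency of such misses is unknown, but this poorly soluble motor should be listed as unresolved.

She should make a fragment of about 200 residues around the motif and, most importantly, a nested one of about 120. The boundaries can fall inside the motor, ideally in loops, provided that the site keeps its flanking residues. She should note solubility, repeat the assay with kinase-dead, tag-only and no-substrate controls, and compare signal above background per mole.

Reproducible, kinase-dependent labeling of either piece earns the conserved site a place in the rescue experiments. The tail's intensity should not push it down the list, since a readily labeled region may matter little to function. Any positive needs confirmation by alanine substitution and evidence from native kinesin, because cutting can expose buried residues. Provisional exclusion is justified only once short, soluble versions have also failed.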